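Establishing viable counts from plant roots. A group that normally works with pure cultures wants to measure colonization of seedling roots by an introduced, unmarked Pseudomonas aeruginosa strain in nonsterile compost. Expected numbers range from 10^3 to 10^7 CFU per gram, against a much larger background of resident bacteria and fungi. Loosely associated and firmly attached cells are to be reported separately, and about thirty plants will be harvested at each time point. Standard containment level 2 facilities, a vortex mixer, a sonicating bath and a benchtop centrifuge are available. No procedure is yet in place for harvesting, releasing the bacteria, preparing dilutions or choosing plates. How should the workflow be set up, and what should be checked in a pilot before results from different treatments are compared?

Use a gentle wash followed by sonication, and plate both fractions on cetrimide agar with nalidixic acid (15 µg/mL).

- Shake off loose compost, excise and weigh the roots, and process in randomized batches of six to ten.
- Vortex gently for 30 seconds in 10 mL PBS, keeping this as the loose fraction.
- Rinse twice, transfer to 5 mL PBS with glass beads, sonicate capped for two minutes and vortex for one to release the firm fraction.
- Spread 100 µL from neat to 10^-4 in duplicate. Incubate at 37 °C for 24 to 48 hours, and report CFU per gram of root.

One colony from 0.1 g of root in 5 mL represents 500 CFU per gram, so pool roots or membrane filter the suspension for low counts.

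The pilot should answer four questions:

- Do uninoculated roots yield similar colonies? Try 42 °C against other pseudomonads and cycloheximide against fungi, and confirm representative colonies by species-specific PCR. Native P. aeruginosa requires a strain-specific assay or marked derivative.
- Are low and high spikes recovered consistently in each treatment? Compare media using pure culture, switching to Pseudomonas isolation agar if cetrimide suppresses recovery.
- Does sonication release cells without killing them? Compare several durations, and grind the remaining roots to see what was missed.
- Do counts hold steady over the longest processing delay?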